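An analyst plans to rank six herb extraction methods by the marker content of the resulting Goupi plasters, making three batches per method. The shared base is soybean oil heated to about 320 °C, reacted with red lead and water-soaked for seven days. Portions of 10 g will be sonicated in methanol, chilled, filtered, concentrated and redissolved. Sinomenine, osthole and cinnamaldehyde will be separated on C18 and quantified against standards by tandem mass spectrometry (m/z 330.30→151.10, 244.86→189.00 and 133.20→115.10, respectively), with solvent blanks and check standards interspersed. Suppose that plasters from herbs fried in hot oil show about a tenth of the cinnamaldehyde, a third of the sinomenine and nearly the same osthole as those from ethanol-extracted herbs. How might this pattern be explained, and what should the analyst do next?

Each marker first has to leave the herb and survive extraction. Cinnamaldehyde dissolves in oil but is volatile and reactive, so frying can strip it out with escaping steam or oxidise it. Sinomenine is a more polar alkaloid, partly present as salts, so some probably stays in the discarded herbs while some degrades. Osthole is lipophilic and comparatively stable, and should transfer well into either oil or ethanol.

Next come the base and workup. Any marker present during the 320 °C treatment or soaking faces further losses, but those are real manufacturing losses. Methanol may leave some behind in the lead soap, and concentration may remove cinnamaldehyde. With a shared base and workup, however, these fractions should largely cancel. Recovery would have to differ threefold or tenfold between plasters to create your pattern, which is unlikely.

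At the detector, could heated-oil products masquerade as markers? They would need to match retention time, precursor and fragment. Even then, a shared background would shrink the differences. It could fake equal osthole only by dominating that selective transition, which is also unlikely.

I would read the pattern as real: frying loses cinnamaldehyde, extracts or preserves less sinomenine, and delivers osthole about equally well. Rank ethanol extraction above frying for these markers and complete the six-way comparison. To locate the losses, assay the starting herbs, spent herbs and oil before and after further heating. Sinomenine remaining in the residue indicates poor extraction, while a shortfall overall indicates destruction or escape. Spiked base will supply recoveries if you need absolute contents.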